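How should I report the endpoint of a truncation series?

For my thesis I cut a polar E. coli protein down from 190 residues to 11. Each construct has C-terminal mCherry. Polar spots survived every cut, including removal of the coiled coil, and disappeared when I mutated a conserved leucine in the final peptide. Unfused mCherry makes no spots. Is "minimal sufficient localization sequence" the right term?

For now, write that the peptide localizes as an mCherry fusion and that its dimerization requirement is unresolved. The tag appears to pair weakly in bacteria, potentially substituting for your coiled coil. Neither control excludes this, because spots could require both peptide and pairing. This explanation rests on little direct evidence, but you can test it.

1. Replace mCherry with strictly monomeric superfolder GFP, changing valine 206 to lysine. Make matching V206A and N149Y fusions, which favor dimers. Retain your linker and C-terminal placement.
2. Check that the free tags are diffuse and that the full-length protein localizes with the monomer.
3. Verify similar levels of intact fusions, then count the proportion with spots among roughly 100 fluorescent cells in each of three cultures.

Spots with the monomer justify "sufficient without an added dimerizer." Spots with both dimerizing variants but not the monomer justify "sufficient when dimerized," which you can check by leucine zipper rescue. Spots exclusively with mCherry should be called tag-dependent, with the cause unknown.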